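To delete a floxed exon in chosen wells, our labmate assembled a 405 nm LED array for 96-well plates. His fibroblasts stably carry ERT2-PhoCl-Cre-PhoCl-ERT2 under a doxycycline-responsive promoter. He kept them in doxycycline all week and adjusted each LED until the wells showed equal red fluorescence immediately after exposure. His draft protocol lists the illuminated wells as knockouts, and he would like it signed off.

Hold the approval, because red wells may still have an intact exon. Stably expressed Cre caged at both ends can photoconvert yet fail to recombine. Put full-length Cre first, with nothing on its N-terminus, followed by one PhoCl and two tandem ERT2 domains. A single cut then detaches both tethers. Replace continuous induction, which encourages deletion in darkness, with 24 hours at roughly 2-10 nM doxycycline, washed out just before exposure. Support for this design is still narrow, so genotype lit and unlit induced wells five to six days later, expecting some background.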